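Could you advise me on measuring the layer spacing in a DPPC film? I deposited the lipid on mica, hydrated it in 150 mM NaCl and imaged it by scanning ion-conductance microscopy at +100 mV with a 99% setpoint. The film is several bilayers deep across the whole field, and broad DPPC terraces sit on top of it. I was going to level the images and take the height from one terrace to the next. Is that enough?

Yes, go ahead. Heights from this instrument mislead when the two sides of a step differ in charge, as with lipid beside bare mica. The pipette then hovers at different distances over them, and averaging opposite biases does not remove the error. Your film covers the mica, so both sides of every step are DPPC and the standoffs cancel.

Level each image on one terrace, make a height histogram that excludes the edges, and measure the separation of neighbouring peaks. Report the mean and spread over several areas. You need no charge correction.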